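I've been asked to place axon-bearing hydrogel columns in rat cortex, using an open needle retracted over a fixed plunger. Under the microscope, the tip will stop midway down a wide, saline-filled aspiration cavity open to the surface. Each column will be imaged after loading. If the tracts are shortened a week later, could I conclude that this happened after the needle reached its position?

A soft construct behind an uncovered opening makes me pause. Where a needle has to force its way through brain, tissue can ride up inside and squash the column against the plunger, so that it arrives already short.

That requires tissue in front of the tip. Mine passes through saline alone, in plain view, so nothing solid can be driven into the bore. Provided the loading image shows a full-length tract, I could reasonably date the shortening to release or the following week, although I wouldn't yet know its cause. I'll use the open needle as planned, holding the plunger steady while I withdraw.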